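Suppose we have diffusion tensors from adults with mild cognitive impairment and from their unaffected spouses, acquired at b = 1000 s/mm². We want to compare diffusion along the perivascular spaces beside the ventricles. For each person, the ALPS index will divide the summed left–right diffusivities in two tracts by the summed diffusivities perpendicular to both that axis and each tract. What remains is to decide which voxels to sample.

Most people would pick the purest blue and green. But let a voxel have reference diffusivity d and true index A. Replace a fraction f with left–right fibres having radial diffusivity d and axial diffusivity rd. The denominator stays d, while Dxx ≈ (1 − f)Ad + frd. With both regions affected, ALPS becomes A + f(r − A).

Small fractions preserve the dominant direction, and therefore colour, but raise the middle-to-smallest eigenvalue ratio. So black out λ2/λ3 above 1.8, check this empirical boundary on known crossings, and sample only what remains.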